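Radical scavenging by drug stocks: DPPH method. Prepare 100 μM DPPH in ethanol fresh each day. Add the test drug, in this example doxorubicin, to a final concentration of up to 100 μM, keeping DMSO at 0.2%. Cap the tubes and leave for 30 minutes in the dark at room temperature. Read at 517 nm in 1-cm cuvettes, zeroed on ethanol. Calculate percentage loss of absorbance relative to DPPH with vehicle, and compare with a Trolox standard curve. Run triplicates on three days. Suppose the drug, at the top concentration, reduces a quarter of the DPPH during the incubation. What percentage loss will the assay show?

DPPH at 100 μM reads roughly 1.1, so reducing a quarter leaves about 0.83. However, doxorubicin is red and absorbs substantially at 517 nm, contributing roughly 0.6–0.8 at 100 μM. An ethanol zero does not remove this, and it exceeds the 0.28 lost through scavenging. The sample will therefore read around 1.4–1.6, above the vehicle control.

Prepare a drug-only blank at each concentration and subtract it before calculating loss or Trolox equivalents. This should recover about 25%, provided the reaction leaves the drug's colour largely unchanged. As written, the assay will show a negative loss, roughly −30% to −50%.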